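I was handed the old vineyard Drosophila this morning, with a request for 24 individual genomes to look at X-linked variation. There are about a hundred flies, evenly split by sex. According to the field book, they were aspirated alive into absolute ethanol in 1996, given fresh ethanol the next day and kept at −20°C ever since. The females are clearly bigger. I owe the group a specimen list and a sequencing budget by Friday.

I should take 24 females and budget equal reads for each, with our ordinary allowance for repeats. They offer more tissue, and each brings two X copies, where a male would bring one at half depth.

I would hesitate if these had been air-dried on pins a century ago. With that material, how well the DNA survived seems to matter more than how much there was. Males of just 1 mg can sequence well while females account for most weak libraries, perhaps because a bigger body stays moist and decays longer. Even that pattern is inconsistent between labs, and anyone relying on it should compare the sexes within their own collection.

But these flies went into ethanol alive and then into the freezer. They never sat damp on a pin, so I have no reason to switch to males or enlarge the reserve.

I'll do the usual shallow run, look at insert length, mapping and duplication, and then sequence fully. Top-ups will go to whichever libraries fall short and still have unique molecules.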